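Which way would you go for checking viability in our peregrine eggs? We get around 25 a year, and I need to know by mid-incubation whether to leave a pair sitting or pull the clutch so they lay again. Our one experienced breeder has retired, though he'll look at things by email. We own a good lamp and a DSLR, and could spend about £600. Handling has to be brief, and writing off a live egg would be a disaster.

I'd buy a digital egg heart monitor, such as the Avitronics Buddy, which should fit your budget, and back it up with candling photos. Peregrine shells are heavily pigmented and hard for beginners to read, whereas a pulse needs little interpretation.

Check at about day 12 to 14 of full incubation, since pairs recycle most reliably when pulled within roughly two weeks. Put the monitor on a solid surface away from vibration. A sustained pulse, usually 200 or more a minute, means alive. No reading only means unknown, especially this early, so reposition the egg and retry.

Photograph any egg without a pulse in darkness with the lamp at its blunt end, using a tripod and starting around ISO 800, f/5.6 and half a second. Mask stray light, bracket exposures and set up beforehand with a brown hen's egg to keep handling to a few minutes. The shell can hide a live embryo's vessels, so look at the air cell's border: sharp suggests alive, while blurred suggests dead or infertile. This cue is unproven in peregrines and young live eggs can look blurred too, so compare with a same-age egg that has a pulse. Email the pictures to your breeder and recheck in three days.

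Your real safeguard is never to discard a pulled egg. Keep it in an incubator at about 37.3°C with turning, or under a foster bird, until past its due date, unless it smells or weeps. If you lack an incubator, buy that first and rely on emailed photos, because it makes a wrong call recoverable. With nowhere to put doubtful eggs, leave the pair sitting.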